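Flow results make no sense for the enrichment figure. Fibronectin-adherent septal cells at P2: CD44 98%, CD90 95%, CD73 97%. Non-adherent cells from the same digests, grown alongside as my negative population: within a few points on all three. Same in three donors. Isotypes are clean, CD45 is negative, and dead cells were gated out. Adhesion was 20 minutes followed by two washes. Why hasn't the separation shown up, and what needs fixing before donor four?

Your staining is probably fine, but these markers can't separate the two populations. Ordinary chondrocytes become almost uniformly positive for CD44, CD73 and CD90 as they expand in monolayer, so by P2 your non-adherent cells aren't a negative control. There may also be little enrichment to show. Fibronectin binding isn't specific to progenitors, and about half of a fresh septal digest can attach in 20 minutes. This varies between labs, so count your own attached fraction.

For donor four, base the enrichment figure on colony-forming efficiency straight from the digest. Plate about 400 to 1,000 cells per fibronectin-coated well of a six-well plate for 20 minutes, wash, and count the attached cells. Add a set at 2,000 to 4,000 in case your attachment is low. Seed non-adherent and unselected cells at 200 to 500 per coated well, all in triplicate. At 10 to 14 days, count colonies of more than 32 cells, and divide by the number initially attached in each group.

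If colony formation is also similar, look at the fraction captured. A high figure needn't mean faulty technique, but block with 1% BSA, try 10 minutes, and include a BSA-only well to reveal nonspecific sticking. If that doesn't help, pick individual colonies and compare their long-term expansion with unselected cells, since pooling can hide a rare population.

Keep the existing flow data as characterisation. Comparing median fluorescence in those files costs nothing. I wouldn't rely on CD49e, even on fresh fractions, as it may not track attachment and digestion can strip epitopes. Nor would I spend another donor searching for a separating marker at P2.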